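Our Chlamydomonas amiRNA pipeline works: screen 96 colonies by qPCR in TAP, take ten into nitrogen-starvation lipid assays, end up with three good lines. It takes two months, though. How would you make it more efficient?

I'd move the lipid screen earlier and save qPCR for the finalists, since most of those 96 RNA preps go on discarded lines.

- Grow colonies in 96-well TAP plates, wash twice into nitrogen-free medium, and read Nile red (about 1 µg/mL) at 48 to 72 hours, normalised to cell density.
- Take a dozen into qPCR and full lipid assays together, checking knockdown under starvation too.

That could save two or three weeks, but selecting on lipid can favour insertion artefacts, so confirm with a second amiRNA and empty-vector lines.

If the phenotype is subtle or still unproven, put the amiRNA in a luciferase transcript instead and qPCR only the brightest 15 to 20 colonies. Either way, freeze good lines early, because knockdown often fades with passaging.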